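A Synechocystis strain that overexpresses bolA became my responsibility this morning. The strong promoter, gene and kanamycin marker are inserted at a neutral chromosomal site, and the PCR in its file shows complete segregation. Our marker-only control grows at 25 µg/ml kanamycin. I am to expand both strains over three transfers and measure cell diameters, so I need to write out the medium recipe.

Does BolA call for less antibiotic here? It can when expressed from a replicating plasmid, where stronger selection probably favors extra copies and lethal protein levels. Such strains may sustain only a tenth of the usual dose, sometimes lysing only after several transfers.

This cassette, though, already occupies every chromosome copy. There is no plasmid whose copy number kanamycin could drive up, so I have no reason to titrate downward. I will prepare the usual 25 µg/ml medium for both strains, expand them and measure diameters as planned.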